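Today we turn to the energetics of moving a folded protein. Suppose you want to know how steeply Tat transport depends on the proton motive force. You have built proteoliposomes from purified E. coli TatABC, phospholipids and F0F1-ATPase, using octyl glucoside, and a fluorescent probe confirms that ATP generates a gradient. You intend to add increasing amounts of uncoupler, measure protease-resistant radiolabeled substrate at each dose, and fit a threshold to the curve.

Before you fit anything, ask whether your uninhibited sample can transport. With that recipe it essentially cannot, however good the gradient, and you would be fitting noise. The membrane is short of MPIase, a glycolipid thought to receive the precursor ahead of TatC.

So put it back. Make separate phospholipid liposomes with purified E. coli MPIase and dioleoylglycerol, both at 25% of phospholipid. Mix one part with four parts of your proteoliposomes, which brings both to about 5%. Freeze, thaw and sonicate three times, and extrude through 0.4 µm pores. The diacylglycerol helps hold the gradient and prevents spontaneous insertion, but it cannot do the glycolipid's job.

When you read the gel, include the full-length protected band, because import can occur without signal cleavage. Divide by input, allowing for how much you loaded.

Expect a modest signal. This requirement rests on one laboratory's work, so verify it against vesicles given only diacylglycerol, and check that a twin-lysine signal or detergent abolishes protection. Then remeasure the gradient in the fused vesicles and begin your titration.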